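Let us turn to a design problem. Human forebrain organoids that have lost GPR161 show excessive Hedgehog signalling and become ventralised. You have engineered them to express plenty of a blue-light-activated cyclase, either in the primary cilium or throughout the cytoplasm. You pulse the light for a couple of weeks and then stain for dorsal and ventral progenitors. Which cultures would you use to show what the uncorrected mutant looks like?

Most of you would reach for the illuminated cytoplasmic line. It has the same enzyme and the same light, and you have learned that Hedgehog signalling responds to cAMP in the cilium.

But you cannot assume that this selectivity survives weeks of stimulation. In these organoids, sustained cAMP elevation suppresses ventral fate whether it comes from a ciliary cyclase, a cytoplasmic cyclase or forskolin. Your supposed baseline would already be at least partly corrected.

Use the parental mutant, both lit and dark. Then run a pilot with continuous 500 nM forskolin. If that global rise in cAMP restores dorsal identity, plan for the cytoplasmic enzyme to do so too. Give each cyclase line its own dark control, subtract its lit ventral fraction from its dark one, and compare those drops with a confidence interval.

The evidence here is limited, and briefer or weaker stimulation may well be selective. You can check by turning down the dose and measuring cAMP in both compartments. Until then, count the illuminated cytoplasmic line among your treatments.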